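Can a quality filter create a biological finding? In population genetics, dropping every DNA site that wasn't read in nearly all individuals makes a population look uniform, because variable sites are the hardest to read. Scarcity after a selective step need not mean scarcity before it.

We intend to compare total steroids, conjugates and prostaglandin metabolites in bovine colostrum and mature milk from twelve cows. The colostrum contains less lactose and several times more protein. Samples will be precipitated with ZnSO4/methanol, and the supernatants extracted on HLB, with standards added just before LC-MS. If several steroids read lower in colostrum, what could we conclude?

The groups lose different amounts of material before measurement, and any target tied to that material is lost unequally. Precipitation acts as the filter, with bound steroids in place of variable sites. Colostrum might thus seem poor in hormone merely because its pellet is larger, so we could not yet infer a true difference.

This filter cannot simply be loosened, because protein fouls columns. In plasma, prior proteinase K digestion improves recovery, probably by releasing analytes, while phosphoric acid can impair it. Milk needs its own test. Digest aliquots of both fluids with 0.4 mg/mL enzyme and 5 mM added CaCl2 for 15 minutes at 37 °C, precipitate, and load HLB at 25% methanol. Compare raw areas with undigested aliquots, extending digestion until yields plateau. If trapping caused the gap, digestion should narrow it.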